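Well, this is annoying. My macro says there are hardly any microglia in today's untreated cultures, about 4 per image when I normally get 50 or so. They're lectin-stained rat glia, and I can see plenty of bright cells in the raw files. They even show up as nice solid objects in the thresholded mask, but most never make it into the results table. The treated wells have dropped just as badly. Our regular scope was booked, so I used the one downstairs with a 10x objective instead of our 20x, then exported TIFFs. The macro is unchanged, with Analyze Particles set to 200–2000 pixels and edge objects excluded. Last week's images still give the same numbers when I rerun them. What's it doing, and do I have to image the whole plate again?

Your size filter is throwing the cells out, and you probably don't need to reimage. At 10x, with the same camera pixel size, each cell covers a quarter as many pixels. A 400-pixel cell becomes 100, so it appears in the mask but misses your 200 cutoff.

- Try 50–500 pixels on a copy of the macro. Running one image with no size limit should confirm that most cells fall below 200.
- Get the true µm per pixel for both scopes from the original files or a stage micrometer, since cameras and binning differ and TIFF export can lose calibration. Multiply both original limits by (old pixel size ÷ new pixel size) squared.
- Scale any blur or background subtraction radii by that ratio without squaring it.
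- Compare the outlines with hand counts in a few untreated and treated images, watching for debris and merged neighbors.

Report cells per mm², because each 10x field covers roughly four times the area, so expect around 200 per image. Setting the scale and specifying the limits in µm² will stop this happening again.

I'd only reimage at 20x if touching cells can't be separated or you need process morphology. Keep the plate cold and dark until you've checked.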